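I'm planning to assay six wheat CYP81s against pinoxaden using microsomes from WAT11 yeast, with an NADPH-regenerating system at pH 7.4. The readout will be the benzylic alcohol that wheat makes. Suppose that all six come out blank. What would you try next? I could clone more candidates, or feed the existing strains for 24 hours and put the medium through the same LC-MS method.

**Best answer:** Your verdict would rest on one preparation and on one compound partway along a possible reaction chain. A blank can then mean that the enzyme doesn't perform in that preparation, or that its product has become something else. Longer incubations give the second possibility more room, especially when the chain ends in a one-way step.

Moving from microsomes to cultures addresses the preparation. But keeping the same method leaves you watching a primary alcohol that has a whole day to oxidize further. You could get two blanks for different reasons and discard the right gene.

Feed the strains before cloning anything, because P450s with no microsomal activity toward pinoxaden can metabolize it in live yeast. Expect the carboxylic acid, however, and quite possibly no alcohol, despite the cells' aldehyde reductases. The P450 or yeast dehydrogenases probably do the extra oxidation, though this is unsettled.

After 24 hours, look in the medium for a small peak at m/z 347.160, which is 29.974 above the de-esterified herbicide. Keep 333.181 and 331.165 on the list for the alcohol and aldehyde. Grow empty-vector cultures alongside, and count an enzyme as active when its acid rises above theirs and fragmentation confirms the identity.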